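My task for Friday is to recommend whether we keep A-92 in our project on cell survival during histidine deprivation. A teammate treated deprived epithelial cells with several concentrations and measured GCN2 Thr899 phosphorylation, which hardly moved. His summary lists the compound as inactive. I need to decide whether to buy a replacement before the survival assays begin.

The verdict rests entirely on an autophosphorylation site. A-92 can spare Thr899 while blocking phosphorylation of eIF2α, so we might be discarding a working inhibitor. Reports are inconsistent across labs, which means I need to test this in our cells.

I will run vehicle and twofold dilutions spanning 1.25 to 20 µM in both complete and histidine-free medium, matching our assay timing. I will measure phospho-eIF2α (Ser51), total eIF2α and a loading control. Taking R as the phospho-to-total ratio, the residual response is (deprived drug R − fed vehicle R) / (deprived vehicle R − fed vehicle R).

If a dose brings that near zero without raising R in fed cells, we keep A-92 and use the lowest such dose, whatever Thr899 does. Going higher risks inducing eIF2α phosphorylation with the drug itself, which would muddy the survival data.

GCN2 knockdown should give similar suppression and survival. If other eIF2α kinases are active too, deprived knockdown cells will set my target. The purchase can wait for that blot.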